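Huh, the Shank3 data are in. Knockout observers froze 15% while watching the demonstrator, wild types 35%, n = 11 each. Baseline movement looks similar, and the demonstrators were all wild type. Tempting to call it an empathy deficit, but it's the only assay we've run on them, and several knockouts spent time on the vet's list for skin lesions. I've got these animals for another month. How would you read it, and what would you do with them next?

I'd call it reduced observational freezing for now. It could be social, but the knockouts might also freeze poorly to any threat, attend less to the demonstrator, or be busy grooming. Overgrooming with skin lesions is well known in some Shank3 lines, and similar baseline movement doesn't exclude any of these.

I'd use the month in this order, leaving shock until last:

1. This week, rescore the videos blind for grooming, orientation and time near the divider, and check that demonstrators reacted equally for both groups. Plot each mouse, marking lesions, treatment, sex and litter. A deficit in lesion-free knockouts argues against soreness, though the numbers will be small. Have the vet clear animals for further testing. Mark any that were housed alone for treatment too, and match housing across genotypes where you can. Isolation around observation can reduce young C57BL/6J observers' freezing, mainly when they're later conditioned themselves, though that may not hold for your line or assay.
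2. Over the following week, run a 10 minute open field, 10 minutes of grooming scoring and three-chamber sociability on separate days. Add quick checks of the senses that observation relies on, using visual placing, acoustic startle and social odor habituation and dishabituation.
3. In week three, run direct fear conditioning in a distinct chamber, approval permitting. This is the one to do if you only manage one. Three 30 second tones, each ending with a 2 second, 0.5 mA shock, are a reasonable start, with context testing at 24 hours and the tone in a new context at 48. Score shock reactions too, as Shank3 loss can alter pain sensitivity, and include a few naive mice if possible, since prior observation can affect learning.
4. Keep the last week for repeats, then collect tissue and confirm genotypes.

If direct freezing is also low, a general fear or freezing deficit is the simpler explanation. If it's normal but they barely watch the demonstrator, think social attention. If they watch, sense and condition normally, you have a good case for impaired social transmission of fear, which is the phrase I'd publish. Set up breeding now to replicate in younger littermates before lesions appear.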